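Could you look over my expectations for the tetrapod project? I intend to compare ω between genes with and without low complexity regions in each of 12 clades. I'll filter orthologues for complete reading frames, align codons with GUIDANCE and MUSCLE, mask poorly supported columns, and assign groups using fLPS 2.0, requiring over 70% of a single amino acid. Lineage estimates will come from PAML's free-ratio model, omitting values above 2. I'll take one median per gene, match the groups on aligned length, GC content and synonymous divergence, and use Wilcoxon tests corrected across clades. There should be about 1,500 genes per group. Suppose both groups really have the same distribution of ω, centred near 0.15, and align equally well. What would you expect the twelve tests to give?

Let's start with what the Wilcoxon test responds to, which is a tendency for one group's gene medians to rank above the other's. With identical underlying ω distributions, we need something that shifts the estimates differently between groups.

Could the cutoffs do that? Dropping ω above 2 trims a tail far from 0.15, mostly from branches with very few synonymous changes. With length and synonymous divergence matched, we should lose similar fractions from both groups, and a median barely moves when an occasional extreme branch goes. The 70% threshold decides which genes get which label, so it could dilute a real difference, but we have stipulated that the resulting groups have none.

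Could the repeats themselves give a false signal? Misaligned codons can inflate ω, and unusual composition can strain the codon model. But we have assumed equal alignment quality, masked doubtful columns and matched GC content, and these regions usually occupy little of a gene. With 1,500 genes per group, we would need a systematic shift of very roughly 0.01 to register, and any remaining bias is probably smaller.

So we should expect no significant difference in any of the twelve clades after correction, with similar medians near 0.15 and roughly uniform raw p-values. On average, 0.6 tests will fall below 0.05 before correction, so one nominal hit would be unremarkable, and the chance of any corrected hit is about 5% or less. Since clades share orthologues, chance differences may lean the same way in several.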